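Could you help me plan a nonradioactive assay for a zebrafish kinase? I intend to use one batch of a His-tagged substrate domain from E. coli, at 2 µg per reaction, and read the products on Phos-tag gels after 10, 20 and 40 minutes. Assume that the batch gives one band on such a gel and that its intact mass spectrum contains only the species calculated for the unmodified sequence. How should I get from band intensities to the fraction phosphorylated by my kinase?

You can read it directly from the bands. The case that needs extra work is a substrate that emerges from bacteria with phosphate attached, because part of its shift then predates the assay. Such a batch calls for alkaline phosphatase treatment and a correction for whatever remains. Your mass spectrum shows only unmodified protein, in agreement with the single band, so phosphate found afterwards was added during the reaction.

1. Use this batch as it stands, with your 2 µg in each tube, magnesium and ATP.
2. Start with kinase and stop in SDS sample buffer at 10, 20 and 40 minutes. Keep the routine time-zero and no-kinase lanes, which also mark the fast form.
3. Run the Phos-tag gel, stain it, and quantify within the linear range of your imager.
4. Divide the combined slow bands by the total substrate signal in each lane.

Check any future batch afresh. For this one, skip the phosphatase and report that fraction as the product of your reaction.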